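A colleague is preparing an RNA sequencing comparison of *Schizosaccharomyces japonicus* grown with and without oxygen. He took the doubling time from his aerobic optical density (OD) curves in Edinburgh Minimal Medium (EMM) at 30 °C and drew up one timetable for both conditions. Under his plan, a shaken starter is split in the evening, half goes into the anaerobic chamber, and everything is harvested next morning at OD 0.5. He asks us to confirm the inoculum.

Pilot anaerobic growth in EMM at 30 °C, after an anaerobic preculture, before choosing any inoculum. The timetable assumes a rate that he has not measured. Hopanoids let this yeast do without added sterols, and at 37 °C its anaerobic rate in EMM can roughly match that in air. Still, experience with EMM varies among laboratories and includes reported failure. Whether temperature explains this is unknown.

Splitting an aerobic starter also risks harvesting cells that still rely on lipids made in air. Their RNA could reflect the transition more than sustained anaerobic growth.

He should proceed as follows.

1. Raise aerobic starters overnight at 30 °C in EMM and in yeast extract with supplements (YES).
2. Give each a chamber passage in matching deoxygenated medium, through to the end of exponential phase.
3. Dilute into fresh flasks and record lag, growth and plateau alongside aerobic counterparts. Anaerobic YES is the positive control. Include *S. pombe*, which should stop dividing unless oxygen is getting in.
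4. Abandon EMM if it fails anaerobically while aerobic EMM and anaerobic YES succeed. The tested replacements are YES and yeast nitrogen base without amino acids containing 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Prototrophs get the full recipe too.
5. In the medium selected, fit the exponential slope μ of ln(OD) against time for each condition, and confirm that OD 0.5 falls within that phase.
6. For a harvest at time t, inoculate at OD = 0.5 × exp[−μ(t − lag)], using the same preculture routine.

Both arms must share a medium, or nutritional differences will confound the expression comparison. If equal cell numbers matter, he should count them, because anoxia alters cell dimensions.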